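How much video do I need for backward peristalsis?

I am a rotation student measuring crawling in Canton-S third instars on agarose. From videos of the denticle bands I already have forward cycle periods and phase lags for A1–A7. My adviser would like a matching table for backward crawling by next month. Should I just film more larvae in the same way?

Best answer: More footage will help little, because larvae back up less than 1% of the time and seldom for over two waves. You can get runs of 3–10 by constricting the thorax with dental floss.

Pull out a single filament, loop it over a rinsed, blotted larva's head, and tie it in front of the first abdominal denticle band. It should indent without cutting, and it stays on throughout. Tightness takes some piloting: go slightly tighter if nothing happens, or looser on a new animal if peristalsis ceases.

Give the larva 30 seconds on thin 0.8% agarose with the dish inverted, then film for 1–2 minutes at 30 frames per second. Use only straight bouts with at least three waves.

The period is 1/f, where f is A7's dominant frequency. Where multitaper coherence with A7 is significant, calculate delay as unwrapped phase in degrees divided by 360f. The absolute slope of delay against segment number gives your lag.

The abdominal phasing is not detectably different from that of isolated nervous systems, but label the table "constriction-induced," since spontaneous speed could differ.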